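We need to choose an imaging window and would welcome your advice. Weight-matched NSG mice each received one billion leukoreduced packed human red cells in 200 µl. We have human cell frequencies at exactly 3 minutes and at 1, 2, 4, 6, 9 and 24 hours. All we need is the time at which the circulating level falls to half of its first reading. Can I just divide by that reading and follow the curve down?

Each frequency records the balance between human cells leaving the blood and any coming back. When the product is unwashed, leukocyte-enriched whole blood, cells sequestered in the first minutes appear to return. An early reference then lands in a trough, and the curve climbs past 100% for a few hours, obscuring clearance.

You injected leukoreduced packed cells, which are expected to decline without that rebound. Your doses, weights and first sampling time are also matched, so go ahead as you propose.

1. Apply the same gates to every sample, and express human cells as a fraction of all red cells.
2. For each mouse, calculate 100 × (frequency at time t) / (frequency at 3 minutes).
3. Plot the animals individually, keeping the raw frequencies alongside. Expect falling curves with few human cells left at 24 hours.
4. Find the two bleeds on either side of 50% and interpolate between them. Something near 4 hours would be unsurprising, although it can be several hours earlier or later. That expectation has a narrow evidence base, so let your own curves decide.
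5. If you also fit a model, compare its half-life with the crossing you observed. A straight line tends to give too long an estimate, and a logarithmic fit is usually closer.
6. Summarize the crossing times and their spread. Finish imaging before the earliest crossing if every animal must retain at least half its starting level.
7. Use the same dose for the imaging sessions, because clearance appears saturable and a smaller dose may disappear sooner.

Label the axis as a percentage of the 3-minute value. It does not state what fraction of the injected dose is circulating, but your choice of window does not require that number.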